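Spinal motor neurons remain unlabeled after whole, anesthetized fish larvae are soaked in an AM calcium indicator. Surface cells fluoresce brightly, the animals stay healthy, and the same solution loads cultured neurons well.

The dye is most likely never reaching the motor neurons. Larval skin is a tight barrier, and any AM ester that enters is cleaved and trapped by the first cells it meets. Bright surface cells and good loading in culture show that the solution works, so a longer or stronger soak will mostly add background.

In an anesthetized, pinned larva, peel the midbody skin on both sides but leave the muscle intact. In zebrafish at 4 to 6 dpf, this lets dye load most local motor neurons and few other cells, probably through their peripheral axons, which removing muscle could cut. Dissolve 50 µg of Calcium Green-1 AM in 20 µL of DMSO with 20% Pluronic and dilute 1:50 in saline. Bathe the muscle for a full hour in the dark, then wash for 30 minutes to allow cleavage. For other dyes, ages or species, check labeling against a motor neuron marker of a different color.

If labeling stays poor, dissolve the dye at 10 mM in DMSO with 20% Pluronic, dilute to 0.5 to 1 mM in saline, and pressure inject brief pulses into the ventral cord. This also labels interneurons. Filter the solution first, since precipitate clogs pipettes, and wait about an hour before imaging.

That injection is also a useful diagnostic. Labeled motor neurons near the tip confirm an access problem. If neighboring cells load but motor neurons stay dark, poor uptake or retention is more likely, as mature neurons often load less readily than cultured ones.

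In that case, or if cell identity must be certain, backfill them. Inject roughly 10 to 25% Calcium Green dextran (10 kDa) into axial muscle and image the next day. Damaged axons take it up, but keep injections small to preserve function. For repeated imaging in intact zebrafish, GCaMP under an mnx1 driver is the better choice.

Before judging responses, remember that tricaine suppresses firing. Wash it out and use a neuromuscular blocker under your approved protocol, or even well loaded cells may look silent.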